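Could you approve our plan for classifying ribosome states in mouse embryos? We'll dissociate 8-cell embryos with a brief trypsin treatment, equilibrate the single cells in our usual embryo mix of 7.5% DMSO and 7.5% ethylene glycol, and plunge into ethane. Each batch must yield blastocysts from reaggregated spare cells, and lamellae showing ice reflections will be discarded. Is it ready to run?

Trypsin damage is the obvious concern, but your blastocyst control screens for that. I'm more interested in the fact that the specimen shrinks while its protection stays the same. A safeguard sized for a difficult case usually overshoots in an easier one, and inspecting for failure won't tell you what the overshoot costs.

Your ice screen will pass cells carrying about three times the cryoprotectant they need. The extra makes protein stand out less from solvent, which probably hampers alignment. Similar ribosome states could then merge into one class, and you would report too few.

Change the dose before you start. Single blastomeres at this stage vitrify dependably at 2.33% of each agent, though not at 1.75%. Use KSOM with 1.75% of each for 3 minutes as a first bath, then 2.33% for 3 minutes. Keep the cells apart on the grid, and aim to plunge within ten minutes of starting dissociation. Bracket that final concentration on your own plunger, and adopt the lowest that consistently passes your ice screen.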